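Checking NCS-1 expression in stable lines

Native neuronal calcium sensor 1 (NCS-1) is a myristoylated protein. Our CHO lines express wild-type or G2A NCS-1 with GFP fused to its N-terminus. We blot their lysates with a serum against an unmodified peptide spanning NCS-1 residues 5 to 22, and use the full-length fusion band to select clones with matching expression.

A hasty match would mistake uneven loading or saturated bands for real expression levels.

1. Use the serum as usual. Such sera can miss proteins myristoylated beside their epitope, but that modification requires a free N-terminal glycine. GFP precedes NCS-1 here, so neither fusion carries myristate.
2. Run serial dilutions and measure bands in the linear range, because saturation hides differences.
3. Subtract background and divide by each lane's total-protein stain to correct for loading.
4. Choose clones with similar values, since these reflect the amount of fusion protein.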